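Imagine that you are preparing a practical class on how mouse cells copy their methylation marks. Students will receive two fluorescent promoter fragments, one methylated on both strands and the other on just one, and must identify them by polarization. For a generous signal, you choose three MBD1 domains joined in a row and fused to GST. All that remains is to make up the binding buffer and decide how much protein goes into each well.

Most of you would reach for 150 millimolar sodium chloride, and your students would probably see two matching answers. That protein barely notices methylation there. We think three domains cling so well to the charged backbone that the methyl groups hardly matter. So go to 400 millimolar, and supply 1.5 micromolar protein to make up for the weaker binding. Could competitor DNA do the same job? That is untested. Results also differ between labs, so before class, titrate both fragments to several micromolar protein at low, intermediate and high salt, and see where they separate.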